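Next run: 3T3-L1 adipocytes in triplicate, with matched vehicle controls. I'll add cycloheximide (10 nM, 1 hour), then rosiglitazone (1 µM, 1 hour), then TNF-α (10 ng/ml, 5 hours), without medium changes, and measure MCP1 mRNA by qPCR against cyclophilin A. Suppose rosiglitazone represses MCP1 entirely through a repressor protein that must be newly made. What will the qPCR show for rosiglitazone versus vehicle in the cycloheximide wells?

The logic of the experiment is that blocking translation prevents the repressor from being made, so rosiglitazone should lose its effect. That depends on translation being almost completely blocked for the six hours of rosiglitazone exposure.

The stated cycloheximide concentration is 10 nM, or about 2.8 ng/ml. Half-maximal inhibition in mammalian cells takes roughly 100 nM to 1 µM, and near-complete inhibition is usually obtained with 5–10 µg/ml, about 18–36 µM. The planned dose is therefore more than a thousandfold below a normal blocking dose and would probably reduce protein synthesis by only around a tenth or less. Preincubation and leaving the drug in the medium cannot compensate, because inhibition is rapid, reversible and set by concentration. The repressor will still be made in nearly normal amounts.

The qPCR will therefore show lower MCP1 mRNA with rosiglitazone than with vehicle in the cycloheximide wells, by about the same proportion as without cycloheximide. This would wrongly suggest that repression is direct and needs no new protein.

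The remedy is to check whether 10 nM was a slip for 10 µM or 10 µg/ml, use about 10 µg/ml, and confirm the block by puromycin incorporation at the start and end of treatment. Viability should be checked because cycloheximide sensitises cells to TNF-α, and comparisons should stay within the cycloheximide wells because it can itself raise MCP1 mRNA. With an effective block, the rosiglitazone-to-vehicle ratio should return to about one.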